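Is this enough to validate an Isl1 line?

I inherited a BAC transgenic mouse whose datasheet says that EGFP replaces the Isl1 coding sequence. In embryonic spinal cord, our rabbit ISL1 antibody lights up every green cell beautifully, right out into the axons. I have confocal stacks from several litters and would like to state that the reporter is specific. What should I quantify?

Most people would count double positives, but your stained axons make that unsafe. ISL1 is nuclear. The construct may retain an in-frame piece of it, so the antibody could be detecting the reporter and guaranteeing overlap.

Check whether nontransgenic littermates lack the axonal signal. Sequence from the 5′ untranslated region into EGFP and compare any encoded ISL1 residues with the immunogen. Express any fusion in ISL1-negative cells and stain them. If the antibody binds, drop the overlap and validate using an antibody against a region the fusion lacks.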